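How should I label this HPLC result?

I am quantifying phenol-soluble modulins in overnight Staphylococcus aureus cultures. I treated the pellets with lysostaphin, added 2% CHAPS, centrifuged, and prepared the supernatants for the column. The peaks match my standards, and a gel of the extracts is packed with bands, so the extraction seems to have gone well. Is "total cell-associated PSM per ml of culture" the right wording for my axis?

Your peaks come from whatever peptide stayed dissolved when you spun out the broken cells, so label them "PSM recovered from cleared lysate". That preparation tends to yield less PSM than simply washing unbroken cells in 2% CHAPS, which rules it out as a total. A crowded gel only shows that you released protein. The released proteins or lipids may even carry PSMs into the pellet, although that mechanism is unproven.

I would repeat the extraction without lysostaphin. Harvest 5 ml, vortex the cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and centrifuge for 5 minutes at about 20,000g. Guanidine recovers the peptides well and causes little column damage. Work up the supernatant for HPLC and report "extractable surface PSM". At equal cell equivalents, it should show fewer gel bands than your lysate.

Please don't subtract the new value from the old to get an intracellular amount. Also, the loss is not well characterized across strains, so compare intact and digested halves of one pellet to learn its size in yours.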